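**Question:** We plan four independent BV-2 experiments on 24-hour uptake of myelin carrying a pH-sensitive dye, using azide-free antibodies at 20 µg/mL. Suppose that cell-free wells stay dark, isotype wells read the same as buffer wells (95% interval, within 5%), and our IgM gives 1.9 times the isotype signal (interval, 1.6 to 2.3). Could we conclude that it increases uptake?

**Best answer:** Glow from uneaten myelin is the common objection, but your dark cell-free wells argue against it.

More interesting is that you divide by a group that has itself been treated. Such a ratio misleads when the reference treatment moves the baseline. Control IgM can do this, pushing 24-hour myelin uptake below vehicle so that an inactive antibody looks stimulatory.

That requires a gap between isotype and vehicle, however, and you would have essentially none, in the same cells at the same dose and time. A 5% dip could produce a ratio of only about 1.05, far short of 1.9.

So yes, read the result in the ordinary way. With the two controls coinciding, your antibody exceeds vehicle, which shows increased uptake, and exceeds the isotype, which supports specificity. Report the 1.9-fold increase alongside the vehicle comparisons you would already have.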